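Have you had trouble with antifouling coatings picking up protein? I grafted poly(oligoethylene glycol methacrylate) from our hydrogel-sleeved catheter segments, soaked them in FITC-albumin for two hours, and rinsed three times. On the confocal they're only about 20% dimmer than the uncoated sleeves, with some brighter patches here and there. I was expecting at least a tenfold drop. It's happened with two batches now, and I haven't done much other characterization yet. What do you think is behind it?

My best bet is that much of the signal is dye inside the hydrogel, so the coating may be better than it looks. FITC-albumin often contains free fluorescein species that pass through a brush and survive quick rinses, and albumin itself can enter a loose gel.

Take a z-stack or image a cut cross-section, including a sleeve never exposed to dye to check autofluorescence.

- Signal throughout the gel suggests uptake. Desalt the protein just before use, wash overnight in several changes of PBS, and quantify only the surface.
- A bright surface suggests sparse or patchy grafting, my second choice. Compare ATR-IR at several spots with bare and initiator-only sleeves, looking for added ester and ether bands. If they are weak, use fresh initiator reagent and improve deoxygenation.
- Bright specks suggest protein aggregates, so spin or filter the solution. Patches following cracks or folds suggest coating damage, so keep the sleeves wet and shorten the polymerization if it looks overgrown.

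For the next run, try 0.1 mg/mL protein with identical imaging settings and background subtraction. Include a fluorescein-only control, and graft a flat glass or silicon piece alongside to check the polymerization.

If the results remain ambiguous, switch to labelled fibrinogen, which penetrates less and is a tougher test. Bare hydrogels often adsorb little albumin anyway, so a tenfold drop may be unrealistic.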